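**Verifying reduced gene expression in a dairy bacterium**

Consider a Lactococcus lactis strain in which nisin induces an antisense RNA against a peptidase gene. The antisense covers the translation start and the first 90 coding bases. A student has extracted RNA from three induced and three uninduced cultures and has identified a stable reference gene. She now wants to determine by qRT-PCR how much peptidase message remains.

A qRT-PCR signal reports only the stretch of RNA spanned by its primers, and antisense can deplete the stretch it binds while sparing the remainder. A downstream assay may therefore give a false negative. An assay wholly within the bound stretch also misleads, because it detects the antisense and its plasmid.

The primary amplicon should cross the boundary. Here, the forward primer belongs near +10 to +30 and the reverse near +160 to +180. Message cut between them yields no product, and the antisense has no site for the reverse primer.

Prepare random-primed cDNA from DNase-treated RNA. Subtract reference Ct from target Ct, then subtract the uninduced difference from the induced difference to obtain ΔΔCt. The fraction remaining is 2^(−ΔΔCt). Plasmid alone should give no meaningful product, and nisin should not alter the signal in empty-vector cells.

Findings are limited and vary among laboratories, and some bacteria may degrade the entire message. Test this with a second amplicon near +250 to +370, reported separately. Local loss lowers only the primary signal, whereas wider decay lowers both.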